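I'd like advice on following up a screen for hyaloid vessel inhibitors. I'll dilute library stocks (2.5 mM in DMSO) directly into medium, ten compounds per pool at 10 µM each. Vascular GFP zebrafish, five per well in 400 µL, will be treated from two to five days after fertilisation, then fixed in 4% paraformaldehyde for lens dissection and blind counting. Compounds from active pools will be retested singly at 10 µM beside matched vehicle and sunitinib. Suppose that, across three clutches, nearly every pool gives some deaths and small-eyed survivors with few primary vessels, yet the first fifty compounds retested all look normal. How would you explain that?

Let's compare what a pool and a retest actually contain. Going from 2.5 mM to 10 µM is a 250-fold dilution, so we add 1.6 µL of stock per compound. Ten compounds bring 16 µL into 400 µL, making 4% DMSO, whereas a single compound and its matched vehicle contain only 0.4%. The solvent effect therefore doesn't cancel. Larvae generally tolerate about 1%, but three days at 4% can kill some and stunt the rest, giving small eyes with underdeveloped vessels.

Could the combined 100 µM of compounds be responsible instead? It may contribute in some wells, but we would expect different mixtures to vary in their effects. Similar damage in nearly every pool, across three clutches, points to their shared ingredient.

Our likeliest explanation is DMSO toxicity masquerading as vessel inhibition. We can confirm it by running 0.4%, 1% and 4% DMSO alone, scoring survival, eye size and vessels, and expecting 4% to reproduce the damage. Then we should repeat the screen at 1% or less, using stocks of at least 10 mM for pools of ten, or two compounds per pool with the present stocks. The original pools can neither identify nor exclude real inhibitors.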